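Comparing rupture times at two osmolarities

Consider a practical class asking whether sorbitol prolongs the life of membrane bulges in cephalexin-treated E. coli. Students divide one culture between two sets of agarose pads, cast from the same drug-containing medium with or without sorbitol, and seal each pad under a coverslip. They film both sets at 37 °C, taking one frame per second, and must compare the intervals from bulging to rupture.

Compare the two sets of lifetimes directly, using the sorbitol-free pads as the control. A different baseline is needed when a treatment arrives by perfusion, because moving liquid can detach bulges, which stop expanding and remain intact. Such experiments call for a matched flow-only run and separate scoring of detachment. Here both groups sit on sealed pads, so there is no current to carry bulges off, and the mounting is already matched.

Begin timing when the fitted radius passes a fixed, resolvable value, for example 0.2 μm, and finish at rupture. Where a cell has several bulges, use the first to burst. Take the final radius from the preceding frame. Tally events shorter than one second separately, and censor bulges still intact when filming ends. Lifetimes on ordinary pads are typically a few minutes, but record for considerably longer to capture any protection.

Because the times are roughly exponential, use bootstrap intervals and a distribution-free comparison, such as a log-rank test when observations are censored. A difference that holds across independent cultures can be attributed to sorbitol.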